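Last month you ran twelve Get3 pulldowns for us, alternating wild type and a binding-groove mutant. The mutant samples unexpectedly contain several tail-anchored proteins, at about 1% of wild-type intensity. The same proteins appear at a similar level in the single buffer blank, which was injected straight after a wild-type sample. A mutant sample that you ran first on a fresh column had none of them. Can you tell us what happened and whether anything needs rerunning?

This is almost certainly carryover on our LC system from the preceding wild-type injections. The buffer blank showed the same proteins at the same level, while the mutant run on the fresh column had none. Peptides retained on the column or in the injector can emerge in the next run, and alternating the samples put each later mutant directly behind a wild type. We're sorry, as that order needed washes between samples.

Your wild-type results should stand, as should the conclusion that the mutation greatly reduces binding. However, the 1% signal should not be read as residual binding, and the measured fold changes probably underestimate the real difference. We would not subtract the blank, because one injection cannot provide a reliable correction.

If you only need to show strong loss of binding, nothing has to be rerun, provided you report the carryover. If you want to claim undetectable binding or quantify what remains, one clean mutant is not enough, and we suggest the following:

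1. We first check the existing files. Carryover should track the intensity in the preceding wild-type run and usually favours hydrophobic peptides. We would also turn off match between runs, which can transfer wild-type identifications to trace signals.
2. We clean the injector, wash or replace the column and trap, and confirm that a blank is free of these peptides.
3. We inject all six mutants first, followed by the wild types so that the comparison comes from one session. A standard digest before and after would check for drift.
4. We run washes and blanks between wild types, with a final blank to measure any remaining carryover.

Leftover digest is sufficient, so please keep anything you have frozen. New pulldowns are needed only if none remains. Should a protein persist in the mutants after a clean blank, it is in the sample itself, and a no-bait pulldown would help distinguish bead background from weak binding.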